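# Choosing the comparator when an adenoviral vector is given twice

When animals receive the same viral vector twice, an empty-vector first injection can distort estimates of what the prime adds. In mice, prior adenovirus type 5 (Ad5) usually reduces or abolishes antibody and CD8 responses to an antigen later encoded by Ad5, and it can reduce protection. Comparing against empty vector followed by vaccine therefore usually overstates the prime's total benefit.

This happens because vector exposure itself changes the response to the next dose. Suppression varies with vector immunity, vaccine dose and route, but even one exposure can reduce CD8 responses.

Friend virus antigens are an unexplained exception. In CB6F1 mice, prior Ad5 raises binding antibodies to them two weeks after vaccination, even after two prior doses that abolish CD8 responses. There, a vector-first comparator would understate the antibody benefit. Antibodies rise with both conventional and capsid-display vaccines. Protection improves with the capsid-display vaccine, but don't assume it does with conventional ones.

## What to do

Results differ between labs, even on similar schedules, so check the effect in your own system.

1. Run four groups.

| Group | First injection | Second injection |
|---|---|---|
| A | Vaccine | Vaccine |
| B | Buffer | Vaccine |
| C | Empty vector | Vaccine |
| D | Buffer | Buffer |

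2. Measure antibodies and CD8 cells two weeks after the second injection and at your endpoint. Measure protection too, with D as the baseline.
3. Calculate the prime's total benefit as A−B. Split it into the vector's effect, C−B, and the antigen's contribution, A−C.
4. Estimate C−B for each readout, with confidence intervals and two-sided tests. If C responds worse than B, a vector-first comparator overstates the total benefit. If C responds better, it understates it. A narrow interval around zero, with values above the detection limit, means little bias for that readout only.

## How far it reaches

Antibodies to epitopes displayed on the capsid fiber can be preserved or enhanced after prior Ad5. Don't assume that suppression carries over to other serotypes, other vectors or humans, or that the Friend virus rise lasts or extends to neutralizing antibodies or other mouse strains.

## When empty vector is still right

Empty vector is the right control for the insert in single-dose studies of Ad5-naive animals. Giving it first is also right when testing a vaccine in vector-immune animals, or asking what the prime's antigen adds beyond vector exposure.

When asking what the whole prime adds, make the buffer-first group your primary comparator.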